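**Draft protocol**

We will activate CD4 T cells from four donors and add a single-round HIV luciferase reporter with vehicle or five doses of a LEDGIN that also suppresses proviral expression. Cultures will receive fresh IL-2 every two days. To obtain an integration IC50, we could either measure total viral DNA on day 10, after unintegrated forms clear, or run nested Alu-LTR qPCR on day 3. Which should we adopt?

**Comments**

The first option puts repeated divisions ahead of the measurement, and cultures gradually fill with members that sidestep a disadvantage. Yeast deletion strains from libraries can be hardier than fresh knockouts, probably because passaging has selected compensating mutations.

Your day 10 culture is the passaged stock. Cells expressing even a single-round reporter appear to be outgrown, whereas silent proviruses persist. Vehicle wells lose copies that high-dose wells keep, so inhibition is understated and the curve can flatten or invert. Adopt the second option, with a follow-up.

1. Harvest part of each culture around day 3, and normalize Alu-LTR copies to a single-copy gene.
2. Fit the IC50 to these values, relative to vehicle.
3. Repeat the same assay around day 7.
4. Divide day 7 by day 3 copies per cell at each dose. If this ratio increases with dose, report the late values only as persisting proviruses.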